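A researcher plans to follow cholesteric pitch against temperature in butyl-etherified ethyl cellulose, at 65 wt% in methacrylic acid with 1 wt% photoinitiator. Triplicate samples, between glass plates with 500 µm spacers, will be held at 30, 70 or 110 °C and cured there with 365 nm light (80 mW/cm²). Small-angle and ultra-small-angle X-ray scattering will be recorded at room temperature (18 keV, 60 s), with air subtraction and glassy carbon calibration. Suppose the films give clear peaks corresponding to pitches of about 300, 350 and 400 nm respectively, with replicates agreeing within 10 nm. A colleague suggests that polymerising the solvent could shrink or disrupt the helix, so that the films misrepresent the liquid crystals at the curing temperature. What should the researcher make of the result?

Let's put a size on the colleague's concern. Methacrylic acid contracts by roughly 20% on polymerisation, but it makes up only 35% of our mixture, so we expect about 7% volume shrinkage. That shortens the pitch by around 2% if contraction is isotropic, or 7% if it all falls along the helix axis. We are talking about roughly 10–30 nm, against a 100 nm spread. All samples also share one composition, so they should shrink by similar proportions. To create the trend from a single starting pitch, the coldest film would have to contract 25% relative to the hottest.

Could curing disrupt the helix instead? Substantial disorder or phase separation would tend to give broad, missing or irreproducible peaks. We have clear peaks, agreement within 10 nm and an orderly progression. That makes physical sense, because a 65% polymer solution rearranges slowly, while strong illumination quickly turns its solvent into a glass. Subsequent cooling should add only around 1% contraction.

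We should also consider reaction heat, since the sample could cure above its set temperature. However, a 500 µm layer loses heat to its glass plates within seconds. At the observed 1.25 nm/°C, even a transient rise of 10 °C would add only about 12 nm, and only if the helix kept up while solidifying. That cannot account for the trend either.

The researcher should take the films as good evidence that pitch increases with temperature, by about 1.25 nm/°C between 30 and 110 °C. We would report 300, 350 and 400 nm as cured-film pitches, noting that the liquid values may be a few percent larger.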